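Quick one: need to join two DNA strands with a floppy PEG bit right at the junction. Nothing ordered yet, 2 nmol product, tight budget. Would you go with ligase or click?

I'd use ligase, with the nick moved about 10 bases away from the PEG. T4 DNA ligase wants paired DNA on both sides of the nick, so build the spacer into one oligo, followed by the first bases of the other strand. The final molecule is the same, and a spacer plus a phosphate usually costs less than two click handles. If the total is under about 80 to 100 bases, first get a quote for a single oligo with an internal HEG (Spacer 18), which may be cheaper still.

For ligation, order the downstream strand with a 5′ phosphate and the upstream one with a free 3′ hydroxyl. Add a plain splint that pairs with about 10 to 15 bases on each side of the nick, stopping short of the spacer. Keep it clearly different in length from the product so they separate on a gel.

Start with about 5 nmol of the spacer oligo, since purification can lose half, and check the vendor's guaranteed yield. Use it at 10 µM with 1.2 equivalents of splint and 1.5 of the other strand. Anneal from 90 °C in a little salt, then add fresh ligase buffer and T4 DNA ligase to about 20 cohesive-end units per µL. Leave it for two hours at room temperature or overnight at 16 °C. Try 20 pmol first, then scale up and purify by urea PAGE.

Click is better if you can't move the junction, for example because one strand is too short to splint, and a triazole in the linker is acceptable. Order one strand with an azide and the other with DBCO, including the PEG in either, and mix at 50 to 100 µM in azide-free PBS overnight before gel purifying. Copper-catalysed click uses a cheaper alkyne, but only saves money if you already have the reagents.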